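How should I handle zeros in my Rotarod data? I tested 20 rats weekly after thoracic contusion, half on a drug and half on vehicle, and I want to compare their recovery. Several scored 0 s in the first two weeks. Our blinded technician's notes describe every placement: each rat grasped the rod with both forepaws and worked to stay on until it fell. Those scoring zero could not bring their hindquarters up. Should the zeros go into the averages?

Yes, keep them. Zeros mislead when some rats make no effort to hold on, because scoring refusal as inability adds variance and dilutes group differences. In that case, you would need to code attempts separately from latency. Your notes, however, show that every rat grasped and tried at every placement, so these zeros measure real impairment. Dropping them would remove your worst affected animals and overstate recovery. Average each rat's trials per session, zeros included, and compare the groups with your usual repeated-measures analysis.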